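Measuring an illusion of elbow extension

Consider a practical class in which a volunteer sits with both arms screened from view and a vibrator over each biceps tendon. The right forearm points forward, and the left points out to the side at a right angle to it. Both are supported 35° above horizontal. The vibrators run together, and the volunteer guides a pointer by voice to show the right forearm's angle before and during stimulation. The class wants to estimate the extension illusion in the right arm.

The opposite arm deserves attention whenever two hidden forearms lie parallel in front of the body. Vibrating its biceps then trims the judged arm's illusion by some 2–3°, or a fifth, even in a pointing task, apparently because signals from aligned limbs are compared. Here, however, the left forearm is already turned outward by 90° at the same elevation. Any remaining influence should be a fraction of a degree, which is negligible for this exercise. The ordinary before-and-during measurement is appropriate, with no correction or extra conditions.

1. Ask the volunteer to contract the elbow flexors of both arms for three seconds at 30–50% effort, at the test angle, and then relax. Spindle sensitivity depends on recent contraction and movement, so this gives every trial a common starting state.
2. Record the pointer setting for the right forearm in degrees above horizontal. Use this judgement as the baseline, since people can misjudge the support's true angle even without vibration.
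3. Vibrate at 70–80 Hz with an amplitude of about 1 mm. After 30 seconds, obtain a second setting while vibration continues. The arms must remain still and hidden throughout.
4. Subtract the second setting from the first. A positive value means that the forearm felt lower and the elbow more extended.
5. Allow a rest, and confirm that the unvibrated judgement has returned to its earlier level. Much of the illusion may linger 30 seconds after the motors stop, and starting too early would distort the next baseline.
6. Collect at least three trials and average them for each volunteer. Calculate the class mean and confidence interval from those individual averages.

Report the result as the right arm's extension illusion, stating both arm postures and the vibration settings. A value on the order of 10° is plausible, although that guide comes from a narrow population and individuals vary.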